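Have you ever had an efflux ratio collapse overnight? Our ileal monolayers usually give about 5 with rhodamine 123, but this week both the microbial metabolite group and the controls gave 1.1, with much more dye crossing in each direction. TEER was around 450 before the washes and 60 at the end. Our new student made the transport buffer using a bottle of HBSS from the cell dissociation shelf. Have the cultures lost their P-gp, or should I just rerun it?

Rerun it with fresh buffer. That HBSS was almost certainly calcium- and magnesium-free, which opens tight junctions within minutes. Dye then leaks between the cells in both directions and swamps efflux, pushing the ratio toward 1. Losing P-gp wouldn't explain TEER falling from 450 to 60.

1. Check the label, then remake the buffer with HBSS containing about 1.3 mM calcium and 0.9 mM magnesium, plus 10 mM HEPES, at pH 7.4 and 37 C.
2. Use fresh monolayers if you can. The exposed ones may reseal overnight in complete medium, but I'd keep those for troubleshooting.
3. Measure TEER before washing, after 20 to 30 minutes in buffer, and at the end. One spare insert in each buffer will confirm the cause within an hour.
4. Include Lucifer yellow in parallel inserts, aiming for a permeability below about 1 x 10^-6 cm/s, and a P-gp inhibitor control such as 1 µM elacridar. The ratio should return to about 5 and drop toward 1 with inhibitor.

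If TEER still crashes in the correct buffer, look for rough washing, tips touching the membrane, or wrong pH. Only investigate P-gp expression if the ratio stays low with an intact barrier.

This week's run says nothing about the metabolite, so exclude it. The two HBSS bottles look nearly identical, so label the dissociation one clearly.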